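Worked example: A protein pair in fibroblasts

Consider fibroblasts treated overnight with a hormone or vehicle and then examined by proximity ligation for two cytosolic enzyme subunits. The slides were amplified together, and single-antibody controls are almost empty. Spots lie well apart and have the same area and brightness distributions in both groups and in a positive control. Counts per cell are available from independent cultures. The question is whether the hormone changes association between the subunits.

Counting can mislead when a stimulus clusters proteins, as with STIM1 and Orai1, because spots may enlarge without increasing in number. Laboratories report mixed outcomes there, so count, area and intensity must first be compared in local controls.

Here the spots are sparse and their size is constant, so counting is appropriate. Apply a common threshold, confirm that counts separate your positive and negative controls, and average spots per cell within each culture. Compare hormone with vehicle across the independent cultures, and report the difference as a relative change in proximity.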